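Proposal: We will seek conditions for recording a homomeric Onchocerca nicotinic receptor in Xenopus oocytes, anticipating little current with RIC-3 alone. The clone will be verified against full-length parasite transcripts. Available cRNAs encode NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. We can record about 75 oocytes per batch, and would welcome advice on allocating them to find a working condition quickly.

Review: A faulty gene model is the obvious fear with a silent parasite receptor, but verification against transcripts answers it.

The harder issue is having many candidates and few tests, which invites trying everything at once. That shortcut fails whenever useful components can antagonise each other. Assembly helpers can, perhaps because an unbalanced, incomplete set disrupts maturation, although competition for translation is also possible. Here, one injection containing all seven could be silent even if NRA-2 by itself would rescue the receptor, and the project would end on a false negative.

The proposal should state that accessory proteins are not additive, and that candidates will be added to RIC-3 singly because a failed pool excludes none of them. I suggest five groups of 12 to 15 oocytes: a proven related receptor, the receptor with RIC-3, and that baseline supplemented with NRA-2, with NRA-4 or with EMC-6. Keep the NRA proteins apart despite their reputed partnership. NRA-2 has the best support, though the ranking is uncertain, and the remaining four can wait.

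Inject 12.5 ng of each cRNA in 50 nL and compare same-day responses to 100 µM acetylcholine through at least day three, expecting tens of nanoamperes. Reproduce the best result in a second batch. Thereafter, a further protein should stay only if the combination surpasses the best single addition.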